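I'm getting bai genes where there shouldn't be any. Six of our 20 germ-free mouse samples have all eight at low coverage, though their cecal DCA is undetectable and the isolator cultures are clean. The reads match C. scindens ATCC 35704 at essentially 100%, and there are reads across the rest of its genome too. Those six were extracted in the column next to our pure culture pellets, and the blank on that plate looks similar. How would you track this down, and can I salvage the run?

This is almost certainly well-to-well carryover from your C. scindens pellets during extraction, and the run is probably salvageable.

- Map absolute C. scindens read counts onto the plate layout, expecting a falloff with distance from the pellets. If those libraries were sequenced together, check for shared indexes too.
- Re-extract the six from original material with fresh reagents, blanks and no cultures, then run baiCD or strain-specific qPCR alongside the old extracts. Positives confined to the old extracts confirm it.
- Keep the other 14 if they're clean, and resequence or exclude the six. Avoid subtracting the blank, since carryover varies by well.

Check any colonized samples on that plate too, where contamination could pass for real signal. Next time, extract cultures separately.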